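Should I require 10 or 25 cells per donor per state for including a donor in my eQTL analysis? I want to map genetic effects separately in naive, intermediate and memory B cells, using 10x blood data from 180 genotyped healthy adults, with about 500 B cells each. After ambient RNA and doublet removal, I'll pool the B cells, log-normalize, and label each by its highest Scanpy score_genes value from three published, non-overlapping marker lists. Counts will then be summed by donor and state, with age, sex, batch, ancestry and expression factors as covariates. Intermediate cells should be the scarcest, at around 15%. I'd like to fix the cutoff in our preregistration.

Fifteen percent of 500 is about 75 intermediate cells per donor, so either cutoff should retain most donors, provided that the labeling recovers the expected states.

Ambient correction and doublet removal can discard some real signal, but are unlikely to reduce a typical donor from 75 cells to 25. Pooling and log-normalization leave some depth and batch effects. Summing counts makes small samples noisier, which mainly costs power. Covariates absorb broad variation, but cannot unmix cells summed under the wrong label.

Scoring does more than order cells along each signature. The score_genes function subtracts the mean of expression-matched control genes from the mean of the markers, without putting different lists on a common scale. Taking the highest value therefore favors lists with strongly expressed, widely varying genes. Intermediate cells are especially exposed because they share parts of both the naive and memory programs. A weak intermediate list could lose in true intermediate cells, while a broadly expressed one could capture cells from either side. Publication and lack of overlap do not make the scores comparable. The risk is that both the counts and the identities of the states reflect the lists, and no donor cutoff repairs that.

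Labeling also uses the expression that will later be tested. An allele that raises a marker gene can move its carriers' cells across a state boundary, distorting the apparent state specificity of that eQTL. Short lists give individual genes particular leverage.

Preregister a minimum of 10 cells, which preserves donors in a modest cohort of 180, together with two changes to the labeling. First, replace the highest-score rule with a classifier trained on an annotated blood reference containing all three states, fixed before any association testing. Second, for each state-specific hit, relabel with genes near the variant excluded and retest. Report effects that persist as state-specific, and those that disappear as dependent on cell assignment.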